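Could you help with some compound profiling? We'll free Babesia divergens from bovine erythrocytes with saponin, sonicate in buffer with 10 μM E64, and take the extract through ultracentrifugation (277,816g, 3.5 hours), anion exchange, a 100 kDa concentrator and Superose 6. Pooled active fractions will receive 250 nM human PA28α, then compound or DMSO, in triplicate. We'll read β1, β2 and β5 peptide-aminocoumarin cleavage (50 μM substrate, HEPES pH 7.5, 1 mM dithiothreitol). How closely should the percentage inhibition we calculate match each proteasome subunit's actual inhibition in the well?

Loss of cleavage relative to DMSO should track inhibition of the subunit that prefers each substrate, provided you use blank-subtracted, linear rates. A copurifying protease could undo that by supplying signal that the compound leaves untouched, making inhibition look weaker. However, it would have to escape E64, which irreversibly blocks papain-family proteases, follow a roughly 700 kDa particle through sedimentation, anion exchange and gel filtration, and then rival PA28α-stimulated proteasome activity. That is unlikely, and a well with saturating bortezomib plus epoxomicin would show any remaining background. Your percentages should therefore closely approximate inhibition of β1, β2 and β5 in the well, to roughly the scatter of your triplicates.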